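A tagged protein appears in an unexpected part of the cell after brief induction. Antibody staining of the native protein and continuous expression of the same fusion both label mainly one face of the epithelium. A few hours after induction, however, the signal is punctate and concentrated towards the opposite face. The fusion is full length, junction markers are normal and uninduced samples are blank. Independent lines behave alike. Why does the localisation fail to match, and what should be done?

Most likely nothing is wrong: brief induction shows protein in transit, whereas antibody staining and continuous expression show where it accumulates. Your controls argue against cleavage, lost polarity and a clonal oddity. There are three explanations worth separating.

1. The puncta are biosynthetic carriers or Golgi, which can lie far from the final destination. They should overlap with secretory markers and empty during a chase.

2. The protein is delivered to the opposite face first, then internalised and carried across. The puncta should overlap with endosomal markers, and an acute endocytosis block should trap protein at that first surface.

3. The burst of expression saturates sorting. The mismatch should then be worst in bright cells and disappear with weaker induction.

Start with a pulse and chase. Induce briefly, switch off, and image the full cell height at about 0, 2, 4, 8 and 24 hours, with Golgi and endosome markers. Stain unpermeabilised samples in parallel, if the tag is extracellular, because puncta near a surface haven't necessarily reached it.

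If the signal shifts to the usual face, the mismatch is timing, and you can simply use later samples for steady-state localisation. To establish transcytosis, label the first surface and follow that label across. If the puncta persist, lower the induction and check a lysosomal marker for protein being sent for degradation.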